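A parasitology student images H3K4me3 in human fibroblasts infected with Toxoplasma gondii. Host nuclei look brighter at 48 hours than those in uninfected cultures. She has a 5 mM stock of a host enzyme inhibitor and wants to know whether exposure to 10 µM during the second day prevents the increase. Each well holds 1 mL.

A methylation level reflects addition minus removal. H3K4me3 demethylases need iron and α-ketoglutarate and are inhibited by succinate, so removal depends on metabolism, which feeding can alter.

Suppose infection adds an excess E, refeeding leaves a fraction f, and the inhibitor removes a fraction p. Delivering treatments in new medium gives excesses of fE for vehicle and fE(1 − p) for inhibitor. Their ratio still yields p, but their difference shrinks to fEp. Neither group reveals f. That requires untouched wells, which supply E.

To keep f near one, retain the old medium. Conservation of inhibitor gives stock × v = final × (V + v), so v = V × final / (stock − final), here 2 µL. Premix this with 100 µL from the well and return it.

Run inhibitor, identically handled vehicle, untouched, and refed wells, with and without parasites. Score host nuclei with parasite DNA masked, and measure parasite load.

Refeeding partly suppresses hypermethylation in Chlamydia-infected HeLa cells, but the mechanism is unproven and Toxoplasma may differ. Estimate f by dividing the refed excess by the untouched excess.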